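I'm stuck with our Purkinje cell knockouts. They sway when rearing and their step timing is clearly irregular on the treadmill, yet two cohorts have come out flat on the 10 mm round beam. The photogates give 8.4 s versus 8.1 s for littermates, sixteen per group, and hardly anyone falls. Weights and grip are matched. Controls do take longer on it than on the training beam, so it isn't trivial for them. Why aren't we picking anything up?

My best bet is that crossing time is missing the deficit. Mildly ataxic mice can sometimes crawl as fast as controls walk, or slip, recover and still cross at normal speed, and photogates record none of that. With two flat cohorts of sixteen, more animals are unlikely to help.

Film the same beam from behind at 60 frames per second or more, with a mirror or second camera for a side view. Working blind, classify three crossings per mouse as walks (belly clear, paws on top), crawls (belly dragging or clasping the sides) or failures, and compare genotypes on the fraction each mouse walked. Then score hindfoot slips, pauses and tail wrapping. One session should separate the possibilities. More slips at the same speed means the readout was the problem, while more crawling suggests compensation, even with few slips. Some lines that crawl are also slower, so compare crawled and walked times in yours. If controls pause more, their hesitation may be hiding slower walking in the knockouts, so compare moving time.

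If both groups walk across cleanly, the beam is probably too forgiving, since controls slowing down doesn't mean either group is near its limit. Try both an 8 mm and a 5 to 6 mm beam, since the narrowest may reveal the deficit or make controls crawl too. Analyze the first crossing separately, because practice can shrink the difference.

Should that also come out flat, use a horizontal ladder with irregularly spaced rungs, or make treadmill stride time variability and interlimb coupling at matched speed your primary outcomes. Those directly measure the timing problem you already see.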